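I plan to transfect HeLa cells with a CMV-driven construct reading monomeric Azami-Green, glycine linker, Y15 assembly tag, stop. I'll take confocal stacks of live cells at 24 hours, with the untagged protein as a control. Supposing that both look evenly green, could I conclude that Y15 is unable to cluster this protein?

You would be judging a tag from a single arrangement, with a readout that detects only large objects. A short assembly tag can be sensitive to its place in the chain, and even successful assembly may stay below optical resolution.

Two other explanations would therefore remain. Y15 works poorly at the extreme C-terminus of superfolder GFP, for unknown reasons, and might do so on your cargo. Also, visible puncta appear to need the cargo's own oligomerization, so tagged monomeric Azami-Green looks diffuse even when clustered. Either could make you discard a usable tag.

Build Y15, linker, cargo, and also cargo, linker, Y15, HA epitope. Compare both with your present design at matched expression by fluorescence anisotropy, subtracting untransfected-cell background from each polarization channel. Diffuse cells with anisotropy well below the untagged control suggest small clusters. If you need granules that you can see, put Y15 at the N-terminus of tetrameric Azami-Green.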